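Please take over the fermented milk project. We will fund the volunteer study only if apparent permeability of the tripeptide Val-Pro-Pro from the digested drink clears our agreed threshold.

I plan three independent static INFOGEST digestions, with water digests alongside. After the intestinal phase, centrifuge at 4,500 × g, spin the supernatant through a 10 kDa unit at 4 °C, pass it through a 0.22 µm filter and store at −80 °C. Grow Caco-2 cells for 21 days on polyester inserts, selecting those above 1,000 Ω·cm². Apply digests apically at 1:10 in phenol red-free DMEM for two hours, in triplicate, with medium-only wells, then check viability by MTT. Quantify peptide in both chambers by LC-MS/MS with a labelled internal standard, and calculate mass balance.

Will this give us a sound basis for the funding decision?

The funding decision depends on whether peptide reaching the lower chamber has crossed an intact barrier. One concern is that no enzyme inhibitor follows digestion, so pancreatic proteases might damage the cells. However, the 10 kDa membrane should retain trypsin, chymotrypsin and the other main enzymes while passing Val-Pro-Pro. The labelled standard addresses ion suppression, and mass balance should expose major peptide losses or substantial release from longer precursors.

Small digest components are harder to dismiss. Some bile salts and fatty acids will pass through both filters. Standard INFOGEST uses 10 mM bile salts, so the diluted digest could contain up to roughly 1 mM, alongside any medium-chain fatty acids released from milk fat. These compounds can loosen tight junctions without killing cells. Dilution and filtration reduce that risk, but do not establish that it has gone.

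This matters because Val-Pro-Pro is small and hydrophilic, and probably crosses largely between cells. Its baseline flux through such tight monolayers should be low, so even slight leakage could multiply apparent permeability. Yet resistance is measured only to select inserts before exposure. MTT would remain normal in living cells with open junctions, and mass balance would close because leaked peptide is still recovered. Water digests and medium-only wells contain essentially no Val-Pro-Pro, so they would not reveal the leak either. The drink could therefore clear the threshold reproducibly through barrier damage that might not occur in a mucus-covered intestine.

Proceed with one addition: verify barrier integrity during exposure in the transport wells, using Lucifer yellow flux supported by resistance readings at the end. Compare drink digests with water digests and medium alone, correcting for digest fluorescence, and count permeability towards the threshold only where preset integrity limits are met. Laboratories report mixed results with such digests, so leakage at this dilution is plausible rather than certain, but without this check there is a real risk of funding an artefact. With it, the screen should be reasonably sound.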